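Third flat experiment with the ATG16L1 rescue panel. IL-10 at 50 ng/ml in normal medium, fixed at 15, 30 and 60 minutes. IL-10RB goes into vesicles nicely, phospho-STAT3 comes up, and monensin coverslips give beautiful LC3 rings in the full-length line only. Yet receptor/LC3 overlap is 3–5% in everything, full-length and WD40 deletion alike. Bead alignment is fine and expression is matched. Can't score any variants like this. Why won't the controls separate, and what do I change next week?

My best bet is that you're missing a bafilomycin pretreatment. With IL-10 alone, IL-10RB probably passes through LC3-positive compartments so quickly that both lines sit at background. Slowing trafficking and degradation lets overlap build up, more so with full-length ATG16L1 than with the deletion. Your controls show that uptake, signalling and WD40-dependent lipidation work, but monensin doesn't tell you whether you can catch this transient pool.

Next week, leave the variants aside and run full-length and WD40 deletion, with and without IL-10, fixing at 30 and 60 minutes. Compare vehicle with 100 nM bafilomycin A1, added one to two hours before cytokine and kept in throughout. The timing needs tuning, so use the shortest exposure that separates the controls. Bafilomycin does block the monensin type of LC3 lipidation, but don't let that put you off, as two readouts can need the WD40 domain without sharing that sensitivity. If there's room, add a third arm with E64d and pepstatin A, 10 µg/ml each, preloaded for about four hours. Overlap with both treatments would support rapid turnover.

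The next possibility is that the relevant receptor is diluted by the biosynthetic pool. If you're staining total receptor, label an extracellular epitope on ice after pretreatment, wash, then warm with IL-10 to follow only the surface cohort. Less likely, a faint LC3 coat is being lost even though bright monensin rings survive. A spare set fixed in cold methanol for ten minutes will test that.

Score the percentage of receptor vesicles positive for LC3, blind, in z-stacks of about 30 cells per condition. Report total receptor vesicles separately, since WD40 loss can lower those too. The inhibitors increase LC3 puncta and therefore chance overlap, so subtract the value you get after rotating one channel within a cytoplasmic region. Bring the variants back once the controls separate in an IL-10-dependent way on two or three days, bearing in mind that subtle defects may not resolve.

If they stay flat despite clear LC3 accumulation, rank the variants by receptor co-IP instead, or by a low-dose phospho-STAT3 response if that separates your controls. At 50 ng/ml, saturation could hide a signalling difference, so titrate down to about 0.5 ng/ml.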